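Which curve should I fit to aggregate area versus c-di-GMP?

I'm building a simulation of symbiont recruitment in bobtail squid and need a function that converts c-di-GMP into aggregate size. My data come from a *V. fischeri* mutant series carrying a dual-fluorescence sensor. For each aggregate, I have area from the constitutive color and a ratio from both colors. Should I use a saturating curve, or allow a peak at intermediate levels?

Hold off on choosing, because the sensor itself could create a peak. Strains at the top of your range express it most, and that can make otherwise large aggregates small and diffuse. Both coordinates of those points would be unreliable, whatever threshold you used.

Rebuild the size axis first. Put plain constitutive GFP into each sensor-free parent, and inoculate separate squid alongside the sensor versions at equal doses. Image everything at about three hours. Spend most animals on GFP, and keep those without aggregates in the data.

Working down from the highest-signal strain, compare the two versions for area, count and compactness. Settle discrepancies with constitutive mCherry.

Then fit strain-level GFP area against (responsive − background)/(constitutive − background), using only strains whose versions agree. A failing strain still has a valid GFP size, but no trustworthy host c-di-GMP value. Show its culture and seawater readings separately as indirect evidence, and restrict the simulation to the validated range.

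The evidence for this effect is slim and gives no safe signal cutoff, so check every strain.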